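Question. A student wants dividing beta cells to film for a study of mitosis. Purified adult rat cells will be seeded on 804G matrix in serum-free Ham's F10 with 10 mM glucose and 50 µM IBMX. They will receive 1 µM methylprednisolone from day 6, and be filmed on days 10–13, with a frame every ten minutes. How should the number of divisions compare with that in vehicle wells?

Model answer. The obvious worry is death without serum, but the medium includes IBMX, which supports survival.

More important is the interval between preparing the material and challenging it. Living things adjust to their surroundings, and the resulting state can persist into an experiment without any visible sign. Cereal leaves, for example, predict a variety's winter survival better in a freezing test when picked in late winter than when freshly hardened, possibly because they need natural frosts first. All the leaves look sound, but their age and experience differ.

Here the corresponding history is six days in culture without steroid. The leaves cannot tell us whether waiting helps or harms, and in beta cells it is known to harm. Expect few divisions, about as many as with vehicle. The student would lose the filming session and might blame the drug.

These cells can stop responding to glucocorticoids by day 6 although nearly all remain alive, and the mechanism is unknown. Treatment begun by day 3 works, and continued exposure recruits cells for two weeks, so an early start will not use up the divisions. The student should keep the filming dates, add methylprednisolone on day 1, and renew medium and drug every three days until filming ends.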